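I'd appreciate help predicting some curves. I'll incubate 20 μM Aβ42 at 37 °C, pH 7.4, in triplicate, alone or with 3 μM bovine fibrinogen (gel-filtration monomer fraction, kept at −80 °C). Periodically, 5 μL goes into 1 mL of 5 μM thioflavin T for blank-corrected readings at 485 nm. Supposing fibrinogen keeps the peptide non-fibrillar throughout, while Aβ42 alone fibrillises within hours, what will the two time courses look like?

Thioflavin T brightens when binding restricts its internal rotation, especially in the grooves of cross-beta fibrils. Monomeric Aβ gives almost no signal, and non-fibrillar oligomers usually give much less than fibrils. The roughly 200-fold dilution leaves 100 nM peptide and 15 nM fibrinogen in 5 μM dye, a modest amount of fibril but one that a sensitive fluorometer can measure.

I wonder first whether fibrinogen aggregates could supply their own signal. Fibrinogen outweighs the peptide about elevenfold, so roughly a tenth of it would need to become amyloid-like to rival fully fibrillised Aβ, assuming similar brightness per mass. That is unlikely for a gel-filtered monomer fraction stored at −80 °C and incubated at neutral pH and 37 °C. Native protein or traces of aggregate are more likely to add a small, steady offset, which a fibrinogen-only blank would remove.

Could fibrinogen instead hide fibrils? The dye is in more than 300-fold molar excess over it, so depletion is implausible, and about 5 μg/mL of protein will not appreciably absorb or scatter the light. If fibrinogen did not inhibit at all, I would expect both curves to rise, provided the tubes are mixed before sampling so that settled material is included. A flat curve is therefore informative.

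On your assumption, I expect Aβ42 alone to start low, rise over hours and reach a plateau. The curve should be roughly sigmoidal, although the lag may be too short to see at 20 μM. With fibrinogen, the trace should stay nearly flat and close to its starting value, perhaps slightly above the dye blank, but far below the peptide-only plateau.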